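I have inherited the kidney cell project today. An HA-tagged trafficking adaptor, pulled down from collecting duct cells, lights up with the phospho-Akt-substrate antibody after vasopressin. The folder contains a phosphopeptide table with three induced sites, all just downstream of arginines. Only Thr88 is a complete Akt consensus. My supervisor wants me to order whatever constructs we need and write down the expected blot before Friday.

What would the antibody still see on T88A? Two induced phosphosites with arginines close by. They lack the one at −5, but this reagent can manage without it, and vasopressin raises cAMP, which makes PKA-type sites plausible. So my written prediction is that T88A still gives an induced band, and that losing it will take combined substitutions. I won't put a percentage on that. The precedent is slim, and resemblance to the motif doesn't measure contribution.

I'll order three singles, three doubles and the triple, once I've looked for stretches the peptide table missed. Each runs beside wild type, with vehicle or hormone. I'll take phospho over HA, subtract the vehicle value, and divide by the wild-type increase. If the triple reaches background, the doubles will show whether each site is visible alone. I also need to check that the triple still supports trafficking.

Later I'll want site-specific antibodies, checked against these mutants, for the native adaptor. And I mustn't write "Akt phosphorylates it" without agonist and inhibitor tests that include known substrates.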